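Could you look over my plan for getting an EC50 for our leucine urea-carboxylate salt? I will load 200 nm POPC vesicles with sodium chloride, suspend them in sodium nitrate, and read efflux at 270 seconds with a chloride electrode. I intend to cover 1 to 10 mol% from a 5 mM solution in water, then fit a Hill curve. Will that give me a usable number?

Probably not. These salts reportedly show no significant efflux from plain water, though they work modestly from DMSO. Use 5 mM in DMSO, start at 10 mol%, and raise the volume with matched blanks, since half-release needs over 15 mol%.

Not every lab sees the same solvent dependence, so compare DMSO, water and 95:5 water/ethanol on one vesicle batch, at a dose clearly active from DMSO. Recheck aqueous negatives from DMSO. Unless an aqueous stock performs as well, build your curve from DMSO and quote the stock solvent and concentration beside the EC50.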